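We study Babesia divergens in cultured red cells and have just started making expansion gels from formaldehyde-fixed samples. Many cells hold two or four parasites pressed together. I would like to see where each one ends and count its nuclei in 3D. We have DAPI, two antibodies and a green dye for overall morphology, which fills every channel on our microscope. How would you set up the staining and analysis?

The standard choice is an NHS ester counterstain in plain PBS, but it favours protein-rich organelles and may leave your borders indistinct. In expanded Plasmodium falciparum, diluting DyLight 488 NHS ester in 3% BSA/PBS reveals red cell, parasite and nuclear membranes instead. Evidence is slim even there, so treat Babesia as needing fresh validation.

1. Divide a gel after blocking and primary labelling.
2. Give both pieces secondaries, DAPI and that particular dye at 10 µg/mL for 2.5 hours, protected from light. Use 3% BSA/PBS for one and PBS alone for the other. What matters is having albumin present with the dye.
3. Wash, swell in water and collect optical sections 0.2–0.3 µm apart.
4. Examine individual sections for a host contour, borders between parasites and nuclear rings, ignoring which piece is brighter.
5. If rings appear with BSA, subtract that channel from DAPI and build automatically thresholded surfaces.

Adopt the workflow only if counts agree with manual inspection and nuclear centres remain intact. Trace whole parasites by hand until automation is checked, and avoid interpreting the outlines as lipid labelling.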